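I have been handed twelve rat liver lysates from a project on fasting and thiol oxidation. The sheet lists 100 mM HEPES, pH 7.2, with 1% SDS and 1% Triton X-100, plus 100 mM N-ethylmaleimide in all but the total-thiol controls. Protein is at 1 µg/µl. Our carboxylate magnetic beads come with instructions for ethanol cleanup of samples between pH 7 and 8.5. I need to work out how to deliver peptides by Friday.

The buffer is HEPES at pH 7.2, which already falls within the usual range for SP3 bead capture. Redox samples often come in MES at pH 6.0, and then people are tempted to predict poor binding from charge and native solubility and to add base, although those lysates bind well as they are. That question does not arise with these tubes. I can follow the ordinary procedure.

First I will shear the DNA so that it cannot interfere with binding, and incubate at 55 °C for 30 minutes if that has not been done. I will take 200 µl of each lysate, giving 200 µg, and mix it for five minutes with 40 µl of beads at 50 µg/µl.

Next comes 400 µl of absolute ethanol. This is the addition I most need to get right, because bringing the solvent to about 63% is what drives capture. After five minutes of shaking and two on the magnet, I will move the supernatants to labeled tubes and give the beads two washes in 80% ethanol.

For digestion I will resuspend the beads in 50 mM HEPES, pH 7.7, with trypsin and Lys-C, each at 1:100 by mass. Once I have drawn off the digest, I will elute once more and combine the two portions.

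I have not handled these lysates before, so I will check what stayed unbound by taking supernatant concentration times volume over 200 µg. My standards need the same detergent and ethanol content. I expect around a tenth, perhaps a fifth. Anything much higher will send me back to the blank, the ethanol volume, the bead quantity and the shearing.

Finally, I will quantify the peptides as a separate figure. About 100 µg would be acceptable, since washing, digestion and elution each cost some material.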